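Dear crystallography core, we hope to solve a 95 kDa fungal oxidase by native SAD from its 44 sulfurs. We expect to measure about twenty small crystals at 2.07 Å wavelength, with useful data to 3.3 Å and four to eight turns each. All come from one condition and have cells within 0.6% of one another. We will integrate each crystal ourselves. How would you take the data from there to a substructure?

Dear colleagues, variation between crystals is what most users ask about, but your cells are close enough to start by pooling them all. The delicate point is that your information is a very small gap between pairs of large values. Such a gap is only as trustworthy as the corrections applied to both sides, since a persistent bias doesn't average away. Your Friedel pairs will differ by about 1%, which ordinary scaling errors can probably obscure. A routine merge could then make perfectly adequate crystals seem useless.

At this signal level, the merging program can determine success, and data that fail after AIMLESS may solve after phenix.scale_and_merge. The evidence is narrow and says nothing about XSCALE, so we are happy to compare alternatives.

Please send every data set, unmerged and consistently indexed, including any with no apparent anomalous correlation. We will run phenix.scale_and_merge with Friedel mates separate, using its local scaling and anomalous weighting. As guides, aim for an anomalous multiplicity of about 250 or more and an overall I/σ above 120. We will pass those intensities to SHELXC, cut where the anomalous signal-to-noise ratio, d″/σ, falls to about 1.3–1.4, and run up to 10,000 SHELXD trials. Any distinct high-scoring group of solutions will then be tested by density modification.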